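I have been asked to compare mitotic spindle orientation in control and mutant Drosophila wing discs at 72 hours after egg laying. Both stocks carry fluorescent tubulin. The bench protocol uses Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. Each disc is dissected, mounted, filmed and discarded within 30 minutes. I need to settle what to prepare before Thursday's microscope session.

The natural first choice is our standard low-ecdysone medium, and it fits this job. I would hesitate if discs this young had to keep growing for many hours, because extracellular adenosine can inhibit proliferation. For that I would add adenosine deaminase at about 8.3 ng/ml. But each of mine is finished within half an hour, and I am measuring the angles of divisions in freshly removed tissue. Sustained growth in culture does not enter into it. I will make the usual medium, mount without squashing, and film both genotypes in the same session.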